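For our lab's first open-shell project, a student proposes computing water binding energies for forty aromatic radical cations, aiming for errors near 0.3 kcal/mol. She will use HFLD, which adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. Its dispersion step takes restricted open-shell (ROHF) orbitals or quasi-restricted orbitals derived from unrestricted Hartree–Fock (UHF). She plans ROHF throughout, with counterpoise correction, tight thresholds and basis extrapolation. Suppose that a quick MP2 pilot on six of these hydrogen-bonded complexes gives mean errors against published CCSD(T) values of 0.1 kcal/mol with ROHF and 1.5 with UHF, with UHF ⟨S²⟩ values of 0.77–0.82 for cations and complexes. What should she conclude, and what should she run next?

The tempting reading is that ROHF wins and the forty can go ahead, so let's ask what the pilot actually tested. It tested MP2 on two references. Could the UHF error be a fluke of six molecules? A fifteenfold gap makes that unlikely. Could spin contamination explain it? The values are only modestly above 0.75, but unrestricted MP2 can be sensitive to small changes in contamination on binding, so that is plausible. Either way, it does not tell us how HFLD behaves, particularly since making quasi-restricted orbitals removes the contamination from the determinant used for dispersion.

Now consider what else MP2 was doing. Besides supplying dispersion, it correlates the electrons within each partner, which changes their charge distributions and their exchange repulsion. On an ROHF reference, it also recovers some of the missing spin polarization. HFLD leaves the nondispersive interaction at the Hartree–Fock level, so whatever MP2 repaired there stays unrepaired.

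Would that matter here? Water binds these cations largely through electrostatics and induction. I know that Hartree–Fock overestimates water's dipole by several percent or more, and on a binding energy of around ten kcal/mol, that alone could exceed her target. ROHF may also distribute the cation's charge differently from UHF or a correlated method, changing the strength of the hydrogen bond. These errors might cancel against others, but the pilot cannot show that. It is even possible that the UHF route gives the better HFLD result, because spin polarization can improve the density while the troublesome MP2 step is absent.

Her numerical care does not settle this. Counterpoise correction, extrapolation and tight thresholds converge the answer that the method gives, without restoring the physics it omits.

She should conclude only that ROHF is the better reference for MP2 on these complexes. I am confident of that limit, though unsure which HFLD variant will win. Next she should run HFLD itself on the same six, at the benchmark geometries, with both orbital routes. She can take forward whichever approaches 0.3 kcal/mol, and if neither does, use ROHF-MP2, which already has supporting evidence.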